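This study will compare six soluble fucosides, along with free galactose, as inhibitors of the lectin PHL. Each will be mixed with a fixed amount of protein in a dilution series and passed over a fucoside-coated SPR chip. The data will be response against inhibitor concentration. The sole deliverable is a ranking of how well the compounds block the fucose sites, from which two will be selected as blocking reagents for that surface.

Weak competition is misleading when it is taken to mean that a sugar does not bind the protein anywhere. Galactose is the known example in PHL: it binds separate pockets about as tightly as fucose binds its own, while barely displacing a fucose reporter. A claim of non-binding, or the choice of an inert control, would therefore call for calorimetry.

Our deliverable concerns blockade of the fucose sites, which is exactly what SPR competition measures. For fucosylated ligands of PHL, its relative potencies also agree with calorimetry to within about a factor of two. The standard analysis applies.

We will subtract the reference channel and matching sugar-only injections, then express each response as a fraction of the uninhibited lectin response. We will fit an inhibition curve for each compound and calculate relative potency as the IC50 of a fucose standard divided by the IC50 of that compound. Any compound that fails to reach half inhibition will be listed as a poor blocker, with an IC50 above the highest concentration tested. The two compounds with the lowest IC50 values will be selected.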